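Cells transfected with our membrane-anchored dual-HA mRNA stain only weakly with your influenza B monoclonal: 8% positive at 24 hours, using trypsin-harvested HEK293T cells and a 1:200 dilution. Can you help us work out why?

My first suspect is the trypsin harvest, which can clip surface HA and cost you the epitope. Repeat with cells lifted in PBS with 2 to 5 mM EDTA, and stain them cold with a viability dye.

On the same plate, include a trypsinized well, mock cells, GFP mRNA and B HA alone. Stain for both HAs, on intact and permeabilized cells. If EDTA doesn't rescue the signal, these controls separate the other causes:

- If B HA alone also stains weakly, suspect the antibody. Titrate from 1:50 to 1:800, check the secondary, and confirm that it recognizes your lineage and strain.
- If GFP and both HAs are low, suspect delivery. Try 500 ng per 24-well with an mRNA transfection reagent at 70 to 80% confluence. If GFP is fine, check your RNA's integrity and capping.
- If staining is strong only after permeabilization, the protein is probably retained inside. Revisit the signal peptide and membrane anchor.
- If the partner HA and B alone stain well, the fusion is probably masking or misfolding B. Swap the domain order or lengthen the linker.

Compare median fluorescence as well as percent positive, since a dim shift of the whole population can read as 8%. If results remain ambiguous, use strain-matched polyclonal serum to distinguish one lost epitope from poor expression.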